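A veterinary microbiologist would naturally assume that a test strip still white on day three means no hydrogen sulfide production. Yet some *Campylobacter fetus* isolates blacken it only by day five, and the standard reading assigns them to the wrong type. In general, a cutoff that suits quick responders mislabels slow ones.

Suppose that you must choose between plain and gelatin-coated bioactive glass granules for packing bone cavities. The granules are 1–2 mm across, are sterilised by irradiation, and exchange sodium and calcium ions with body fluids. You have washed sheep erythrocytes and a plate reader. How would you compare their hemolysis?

The glass acts continuously, so its effect may be too small to see when a routine assay ends.

| Bacterial test | Granule test |
|---|---|
| Slow sulfide production | Gradual cell damage |
| White strip on day three | Clear supernatant at one hour |
| False "non-producer" | Possibly false "non-hemolytic" |

Reactive silicate ceramics can look equally safe at one hour and cause substantial, very different lysis by 24, probably through changes in the medium. For this glass, that is a suspicion to check.

Incubate separate triplicates for 1 and 24 hours at 37 °C, with equal granule mass and liquid volume. Calculate lysis against saline and water-lysed controls of the same age, after subtracting cell-free granule blanks. Unlike the bacterial test, this comparison needs amounts, so reduce the loading if both samples approach complete lysis. Report both times and choose using the later one.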